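How much does a negative control do? In pain research, it can do quite a lot. Neuroscientists tag the mouse neurons activated by a formalin injection and compare them with those tagged after saline. But handling and puncture activate the same region, so the contrast is poor unless tagging waits about five hours for that response to subside.

In cancer pharmacology, a control can even outdo the drug. PIR3.5 is meant to be an inactive stand-in for the enzyme inhibitor IPA-3, yet for unexplained reasons it kills some leukaemia cells more effectively. It has to be checked in each cell line.

The biology differs, but both comparisons become informative only under conditions where the control is quiet.

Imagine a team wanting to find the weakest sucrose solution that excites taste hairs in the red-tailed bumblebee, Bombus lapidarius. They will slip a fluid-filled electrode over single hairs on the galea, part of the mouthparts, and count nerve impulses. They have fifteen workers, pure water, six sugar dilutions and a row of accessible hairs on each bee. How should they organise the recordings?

Here too, success means exceeding a control, and the more the control does, the less the treatment appears to add. Water carries the sugar as the needle carries the formalin, and hairs, like cell lines, may differ in how they react to the control. Including water-sensitive hairs could make the bee's sense of taste seem duller than it is.

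In the related B. terrestris, the fourth to sixth A-type hairs from the tip fire more to water than the first three, with impulses that can't be told from those of the main sugar neuron. Waiting won't help as it does in mice, since water and sugar arrive together. Nor will subtracting the blank or adding a fixed correction for position, because dissolved sugars can suppress the water response. Thresholds in that species should come from hairs 1–3.

The red-tailed bee may differ, so the team should begin by testing water at every position, then use a series of lactose, which doesn't stimulate its relative, to track the background. They should select the quietest positions before viewing sucrose responses, and record those same hairs in every bee.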